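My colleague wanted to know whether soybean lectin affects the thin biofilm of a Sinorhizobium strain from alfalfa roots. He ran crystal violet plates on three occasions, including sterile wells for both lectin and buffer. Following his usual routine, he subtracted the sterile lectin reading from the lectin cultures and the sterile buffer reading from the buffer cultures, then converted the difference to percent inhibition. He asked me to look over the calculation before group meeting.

Added protein can retain more crystal violet in sterile medium than it does among bacteria, so its background need not carry over to a culture. His calculation may therefore count excess subtraction as inhibition. He should plot the four raw groups, subtract the sterile buffer value from both cultures, and test their difference across the three occasions. Sterile lectin minus sterile buffer should appear separately, labelled as interference. If the two cultures stain alike, his slide should say that no change in staining was detected, however dark the lectin-only wells are.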